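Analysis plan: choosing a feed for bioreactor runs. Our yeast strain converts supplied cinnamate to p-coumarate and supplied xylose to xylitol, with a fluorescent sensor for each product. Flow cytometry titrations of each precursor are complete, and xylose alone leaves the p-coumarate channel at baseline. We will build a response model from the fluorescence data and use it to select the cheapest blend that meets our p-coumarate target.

Before fitting any model, we will measure both channels in biological replicates given no precursor, cinnamate (A), xylose (B) and both. Doses will be unsaturated, and growth will be recorded. The separate titrations are insufficient because a co-substrate with no signal of its own can amplify another's response through uptake, regulation or physiology. The model would then misjudge how much cinnamate a blend needs.

For each replicate, we will calculate E = (F_AB − F_B)/(F_A − F_none) from mean p-coumarate sensor fluorescence, exchanging A and B for the other channel. We will use an additive model only where the confidence interval lies closely around 1. We assume no size or direction, since evidence from one bacterial precursor pair may not transfer to yeast.

If E deviates, we will titrate xylose downward, retest with only the affected sensor, and fit the model to measured blends. Any identifiable linking enzyme will be deleted, followed by the same four conditions and recalibration of both sensors. HPLC will confirm production before we select a blend.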